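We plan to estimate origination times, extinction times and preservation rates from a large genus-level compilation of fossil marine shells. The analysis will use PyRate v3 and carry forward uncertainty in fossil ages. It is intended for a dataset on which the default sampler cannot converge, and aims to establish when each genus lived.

Estimation will use Gibbs sampling with Gamma preservation heterogeneity (-mG) disabled. Although biologically appealing, that option leaves Gibbs chains prone to occasional late jumps on some large brachiopod and bivalve datasets. Disabling it yields times and preservation rates nearly indistinguishable from Metropolis-Hastings values.

Ten age-randomised replicates will be screened through full-length traces and binwise overlays of preservation rates. If they differ markedly, the most divergent two will be repeated with new seeds and the same ages, with disagreement indicating non-convergence. We will acknowledge the omitted variation among lineages and pool only converged chains.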